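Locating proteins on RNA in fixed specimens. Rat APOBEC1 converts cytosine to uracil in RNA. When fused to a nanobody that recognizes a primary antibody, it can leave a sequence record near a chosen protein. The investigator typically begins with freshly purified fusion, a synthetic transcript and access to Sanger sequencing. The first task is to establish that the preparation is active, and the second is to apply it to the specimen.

Most people first try a buffer with 100–150 mM NaCl, reasoning that the enzyme works in cells. The purified fusion, however, is strongly inhibited by salt and by cooling. Even excess enzyme may leave no visible edits at 75 mM NaCl or at 25 °C.

The reaction should instead contain about 20 mM NaCl in total, with 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Every ingredient adds salt equal to its stock concentration multiplied by its fraction of the final volume, so concentrated protein is essential. Incubate 1.2 µM fusion with 0.1 µM transcript for 16 hours at 37 °C. At unpaired cytosines following A or U, a sense-strand T/(C+T) of roughly one quarter indicates success.

In specimens, this sensitivity provides a reversible switch. Bind and wash on ice in phosphate-buffered saline, rinse twice in cold low-salt buffer, and then warm to 37 °C overnight.

These figures derive from a single construct, and laboratories report differing outcomes. Establish your own limit with a 20–150 mM salt series and a no-enzyme control.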